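A canola seed leaf collapses around a drop of blackleg spores, although the plant has a resistance gene that recognises that isolate. Apparently some genetic backgrounds let the resistance falter, by a mechanism still unknown. I would have scored the fungus as virulent and never questioned the plant.

My other reading concerns fission yeast genes that kill spores which fail to inherit them. A related gene can copy part of the killer's sequence and become an antidote, leaving an ordinary-looking stock in which the killer seems weak. Both readouts partly describe the stock while appearing to describe the test subject.

Now for my own job.

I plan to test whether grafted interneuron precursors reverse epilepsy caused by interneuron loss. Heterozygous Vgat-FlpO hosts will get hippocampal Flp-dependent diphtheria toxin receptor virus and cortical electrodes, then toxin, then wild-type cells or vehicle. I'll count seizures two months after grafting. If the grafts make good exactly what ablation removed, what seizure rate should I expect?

I want to write zero, but that presumes an engineered stock is normal in a respect I haven't checked. Anything it brings with it stays in the measurement. My hosts are the canola and their seizures the lesions, so I could blame residual seizures on unrepaired cell loss. A good graft would look weak, as the yeast killer does.

The particular fact I need is that Vgat-FlpO heterozygotes can seize after injection and implantation without any ablation. Perhaps the insertion compromises inhibition, though surgery or a colony mutation might contribute. Unless the severe early seizures after ablation leave lasting changes of their own, I should expect my own colony's unablated rate, which may be well above zero and close to the late ablated rate. FlpO-negative littermates can't supply that number, or show that ablation caused the epilepsy.

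I'll randomize some carriers to remain unablated, with identical operations. Everyone gets two weeks to recover and at least a week of baseline video-EEG, then recording through ablation and at matched times afterward. I'll graft only if ablated carriers show a lasting rise beyond those controls.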